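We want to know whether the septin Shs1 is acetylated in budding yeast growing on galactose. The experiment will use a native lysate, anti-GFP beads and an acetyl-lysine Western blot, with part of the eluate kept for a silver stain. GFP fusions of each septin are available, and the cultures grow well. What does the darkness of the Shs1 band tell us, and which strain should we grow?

Band intensity is roughly the amount of protein recovered multiplied by its detectable acetylation per molecule. Dividing by recovery removes the first factor, but C-terminal GFP lowers the second for Shs1, as even a tiny epitope apparently does. No loading correction can undo that, so the purification handle must sit on another protein. Because septins form a stable complex, grow the Cdc11-GFP strain, recover untagged Shs1 with it, and divide the native Shs1 band's signal by its amount. Other proteins may tolerate tags, which comparing tagged and untagged ratios will reveal.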